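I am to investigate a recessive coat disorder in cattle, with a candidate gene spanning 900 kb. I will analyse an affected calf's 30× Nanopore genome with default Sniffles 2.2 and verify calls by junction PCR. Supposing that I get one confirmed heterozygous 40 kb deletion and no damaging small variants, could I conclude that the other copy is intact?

The usual fear is a false call, but junction PCR disposes of that.

What bothers me is that I'd verify only the survivors of a filter. A rule suited to obvious positives undercounts the others, however carefully its successes are confirmed. Counting visible mammary organoids likewise misses progenitors with tiny clones, which emerge only when seemingly empty wells are replated.

My empty well is the other allele. Deletions over 50 kb must pass a depth test that uneven coverage can upset, so I might wrongly abandon the right gene.

In human data, Sniffles can call one deletion while dropping a larger one opposite it. I suspect the same in cattle, so the genotype would stay undetermined. I'll plot depth across the gene and several surrounding megabases, rerun with `--long-del-coverage 1.5`, and confirm and phase anything new. For large gains, which tuning and realignment may never recover, I'll look for depth around 1.5 or 2 times baseline.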